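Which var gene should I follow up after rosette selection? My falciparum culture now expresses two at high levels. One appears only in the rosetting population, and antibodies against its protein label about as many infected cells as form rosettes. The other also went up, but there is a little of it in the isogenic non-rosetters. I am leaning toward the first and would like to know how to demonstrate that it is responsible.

Follow up both at once. Your evidence favors the first only if each cell displays a single PfEMP1. Should cells display two, a nonbinding passenger is selected with the adhesin and can be both exclusive and present on nearly every cell. The true adhesin may well be transcribed weakly in non-rosetters.

Make NTS-DBLα and, separately, the adjacent CIDR from each variant. Measure binding to uninfected erythrocytes by flow cytometry, starting at 100 µg/ml for an hour on ice, with known binding and nonbinding domains as controls. Raise IgG to each and test rosette disruption at 0.1–100 µg/ml for an hour at 37°C against irrelevant IgG. Stain both populations with all the antibodies.

The adhesin should pass on staining, binding and disruption. A variant that stains but fails both functional tests is probably a passenger, although failed disruption by itself is inconclusive.

Co-display has only limited support, from very few cultured lines. You can check yours with two-color staining and cross-adsorbed antibodies. Either way, extra constructs are cheaper than starting the immunizations again.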